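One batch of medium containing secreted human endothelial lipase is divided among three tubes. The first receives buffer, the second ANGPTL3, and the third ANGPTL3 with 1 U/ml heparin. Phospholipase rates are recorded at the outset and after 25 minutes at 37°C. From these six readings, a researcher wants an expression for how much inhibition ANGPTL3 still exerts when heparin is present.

Assume first-order loss, so untreated activity is U(t) = A × exp(−kt), where A is starting activity and k = ln(2)/half-life.

Heparin can raise the decay constant to a larger value, h, even as it blocks ANGPTL3. With heparin alone, activity is H(t) = A × exp(−ht). If ANGPTL3 spares a fraction f of that, the third tube contains B(t) = f × H(t).

The obvious comparison therefore gives B/U = f × exp(−(h − k)t), which mixes inhibition with additional decay. Since A has already cancelled, normalizing to time zero cannot help.

Take approximate half-lives of 25 minutes without heparin and 15 with it. At 25 minutes, the exponential factor is about 0.63, so even f = 1 resembles more than one-third inhibition.

Isolating f requires measuring H. Repeat with a fourth tube containing enzyme and heparin, incubated equally long, and calculate inhibition as 1 − f = 1 − B(t)/H(t).

Those half-lives are provisional and specific to this dose and temperature. Obtain your own k and h by sampling U and H repeatedly and taking the negative slopes of ln(activity) against time.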